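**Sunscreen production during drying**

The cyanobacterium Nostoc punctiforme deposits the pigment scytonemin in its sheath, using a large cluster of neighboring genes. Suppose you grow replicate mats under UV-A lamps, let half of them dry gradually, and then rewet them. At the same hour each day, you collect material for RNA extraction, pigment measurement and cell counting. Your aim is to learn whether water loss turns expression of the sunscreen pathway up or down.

Give every gene its own measurement, using separate qPCR amplicons or per-gene RNA-seq counts. Choosing one or two is cheaper, but shared transcription does not guarantee shared behavior. Synthesis genes might decline while tailoring genes increase and others stay level.

Graph each gene's dry-to-control log2 ratio, with confidence intervals, through drying and rewetting. Compare these curves with scytonemin per cell, which may respond later. Generalize to the pathway only where the genes agree, since one unresponsive gene establishes nothing about the rest. Evidence on how commonly genes diverge is sparse, and your curves provide the check.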